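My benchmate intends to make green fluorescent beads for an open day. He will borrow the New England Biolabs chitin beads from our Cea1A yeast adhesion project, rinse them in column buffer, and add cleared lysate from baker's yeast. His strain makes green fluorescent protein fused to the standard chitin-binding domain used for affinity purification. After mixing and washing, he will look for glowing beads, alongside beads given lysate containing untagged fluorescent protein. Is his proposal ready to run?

Yes, it is. These beads do have a known weakness in the project he is borrowing them from. Baker's yeast displaying Cea1A, a protein that mainly recognizes chitin chain ends, fail to attach specifically during a short incubation, and bind well once chitinase has partly digested the beads.

The deciding detail in his proposal is the tag. He is capturing a soluble fusion to the standard chitin-binding domain, which is exactly what the beads are sold to do, and they do it untreated. Making that fusion in yeast does not turn the experiment into a Cea1A adhesion assay. There is no reason to add an enzyme step.

He should equilibrate the beads, mix them gently with the cold lysate for the supplier's recommended time, and wash away unbound protein. His untagged sample already shows how much glow comes from carryover or from the beads themselves, provided that he photographs both samples at the same exposure.

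I would approve the plan as written and have him use the beads as supplied.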